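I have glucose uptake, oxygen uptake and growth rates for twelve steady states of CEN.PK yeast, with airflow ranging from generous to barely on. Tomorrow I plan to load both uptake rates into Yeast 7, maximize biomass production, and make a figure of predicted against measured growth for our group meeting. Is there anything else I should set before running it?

Your figure would probably overstate growth at low airflow. Even with both uptakes constrained, Yeast 7 exploits a loop through an unsupported mitochondrial aspartate transporter when the glucose-to-oxygen ratio is high. Set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for all twelve states, and compare residuals against that ratio before and after. If the high end still overshoots, hold the worst state's growth at its optimum, minimize total absolute flux, and check surviving loops for undocumented reactions. Leave ATP maintenance until afterward, since tuning it cannot remove a faulty reaction.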